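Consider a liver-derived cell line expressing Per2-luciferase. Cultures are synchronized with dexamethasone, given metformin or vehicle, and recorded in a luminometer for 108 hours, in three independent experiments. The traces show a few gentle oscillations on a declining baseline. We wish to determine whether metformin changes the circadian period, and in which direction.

The essential step is to compare treatments under five separate period estimators. To see why, write the time of a landmark in cycle n as

tₙ = t₀ + nτ + dₙ,

where τ is the true period and dₙ is displacement caused by changing waveform. Three occurrences give a mean interval of

(t₃ − t₁)/2 = τ + (d₃ − d₁)/2.

Now suppose metformin progressively widens the waves without altering τ. If the last rise comes two hours early and the last fall two hours late, the period appears both one hour shorter and one hour longer. Replicates sharing this distortion can make both results significant. Comparing landmarks exposes it, which leads to this procedure.

1. Estimators need identical input. Remove spikes and the initial 12 hours, subtract a centered 24-hour moving average, smooth over three hours, and retain hours 24 to 96.
2. Period presupposes rhythm. Exponentially detrend each raw trace, test its circadian spectral peak against a 1/frequency² background, and report each group's passing fraction. Barely rhythmic controls make an unreliable reference.
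3. Displacements differ among landmarks. Calculate mean intervals for peaks, troughs, rising mean-crossings, and falling mean-crossings, and also fit y = A·exp(−kt)·cos(2πt/τ + φ).
4. Their spread measures method dependence. Plot each trace's standard deviation across estimates divided by their mean, by group. A few percent is reassuring and around a tenth is concerning, though neither is a validated cutoff.
5. Averaging would hide opposing biases. Test each estimator's difference in group means with 10,000 within-experiment label permutations and Bonferroni correction.
6. A change in τ enters every estimate equally, so report all five differences. Agreeing signs support a direction and range, even without uniform significance. An isolated effect is tentative. Opposing significant effects leave the change unresolved.

Fitted amplitude and damping also assume a shape, so compare them with peak-to-trough heights and 1 − (second-cycle amplitude/first-cycle amplitude).

Direct evidence of reversals is narrow, and no estimator is proven best. Confirm with a second reporter or additional cycles.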